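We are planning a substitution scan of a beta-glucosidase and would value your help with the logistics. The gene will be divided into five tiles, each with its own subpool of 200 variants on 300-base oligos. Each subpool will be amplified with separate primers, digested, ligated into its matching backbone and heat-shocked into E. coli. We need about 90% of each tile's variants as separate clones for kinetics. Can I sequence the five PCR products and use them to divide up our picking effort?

Divide the effort using the plated colonies from each tile. Every subpool still passes through cloning, which distorts representation even among equally long, equally abundant inserts. PCR-based forecasts are upper limits that can run high by roughly ten percentage points to nearly half a pool, and you cannot assume that one tile predicts another.

For each transformation, keep plates for picking and harvest many more colonies than you will pick from the remaining ones. Sequence those plasmids and the matching amplicon with very little further PCR. Simulate picking from both at the same read depth, scoring undetected variants as lost and allowing for mutations and mixed colonies. Expect a rough answer, as plasmid yield and colony size influence the counts.

Where only the amplicon forecast reaches 90%, borrowing picks from other tiles will retrieve few of the scarcest variants. Reclone that tile and recheck it. I would first pool several new ligations and transformations, although that has yet to be proven as a cure. For every tile that passes, assign the picks its own colony forecast requires.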